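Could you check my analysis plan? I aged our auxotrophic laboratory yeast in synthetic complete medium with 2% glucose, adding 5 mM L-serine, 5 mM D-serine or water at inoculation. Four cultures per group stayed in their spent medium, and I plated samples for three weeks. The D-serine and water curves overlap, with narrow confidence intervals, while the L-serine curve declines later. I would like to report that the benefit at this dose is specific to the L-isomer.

Curves like these arise as nondividing cells gradually lose the ability to form colonies, so each reflects everything its supplement did during growth and aging. That complicates matters at about 10 mM and above, where D-serine can itself prolong survival in this medium. Using it as the sole baseline then understates the benefit of L-serine.

You used 5 mM, where D-serine is expected to match untreated cultures, and your water group confirms that it does. The usual reading is right, so go ahead.

1. Express each culture's colony counts as a fraction of its count at the start of stationary phase.
2. Calculate a mean lifespan for each culture, treating the four cultures as your replicates.
3. Report L-serine minus water, with its confidence interval, as the extension.
4. Show L-serine minus D-serine, which should be nearly the same, as the evidence for stereospecificity.

If both intervals exclude zero, write that 5 mM serine extends chronological lifespan in an L-specific manner in this strain and medium. That claim needs no further cultures.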